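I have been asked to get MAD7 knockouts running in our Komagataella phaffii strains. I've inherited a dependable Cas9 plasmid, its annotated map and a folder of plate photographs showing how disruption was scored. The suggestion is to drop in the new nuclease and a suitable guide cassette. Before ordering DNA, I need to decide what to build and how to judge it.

MAD7 disruption frequencies in this yeast depend heavily on which nuclear localization signal the enzyme carries. My map shows SV40 at the C terminus, so a straight swap could cost me ninety percent or more of the attainable editing. My lead design will instead be human-codon MAD7 ending in one copy of the native Set7 signal.

I'm tempted to order a yeast-optimized gene, but that could leave me with sparse plates and no mutants. Too much nuclear enzyme might be harmful, though that is only a guess. Since codons and signal influence each other, I'll take three human-codon versions and give each either Set7 or SV40.

All six need the same promoter and GUT1 guide, and I'll try a second guide in case the first is dead. For each, I'll count transformants and patch 40–70 random ones onto glycerol, looking for poor growth.

Set7's advantage isn't broadly established, so I'll check my best plasmid on other genes and sequence for frameshifts before passing it around.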